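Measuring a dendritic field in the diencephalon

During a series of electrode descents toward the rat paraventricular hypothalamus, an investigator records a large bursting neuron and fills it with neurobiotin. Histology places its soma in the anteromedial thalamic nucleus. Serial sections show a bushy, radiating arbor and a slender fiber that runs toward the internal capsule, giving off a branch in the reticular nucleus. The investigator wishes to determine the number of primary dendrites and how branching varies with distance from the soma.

Preparations of this kind result when tracer enters a cell at the electrode tip and spreads through its cytoplasm. Axon and dendrites take up the same label, so the anatomist must distinguish them by form. By convention, one identifies the axon and treats the other stems as dendrites.

That convention depends on cell type. In vasopressin magnocellular neurons, several axon-like processes may leave the soma and proximal dendrites, although the evidence is sparse and rests mainly on light microscopy. Accepting only one in such a cell risks counting the others as dendrites. The present soma, however, lies in the thalamus, and its bushy arbor and outgoing fiber are those of a relay neuron. Relay neurons have a single axon, so the conventional procedure applies.

First, register consecutive sections by matching vessels and severed processes. Compare their mounted thickness with the thickness at which they were cut, and rescale the depth axis accordingly.

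Second, trace the slender fiber from its origin and designate it the axon. Its branch in the reticular nucleus is an ordinary collateral. Exclude both from the dendritic analysis.

Third, trace all other stems as dendrites at high magnification, confirming continuity at each junction. Count each stem once where it leaves the soma, even if it divides into a tuft almost immediately. This count is the number of primary dendrites.

Fourth, center a series of concentric spheres on the soma, spaced at a fixed interval such as 20 µm. Count the dendritic crossings of each sphere and plot them against radius. This Sholl profile shows where the arbor is densest and how far it extends.

Finally, report the stem count, the profile, the shrinkage correction and any truncated dendrites. Fading of the axon within the internal capsule has no effect on these measurements.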